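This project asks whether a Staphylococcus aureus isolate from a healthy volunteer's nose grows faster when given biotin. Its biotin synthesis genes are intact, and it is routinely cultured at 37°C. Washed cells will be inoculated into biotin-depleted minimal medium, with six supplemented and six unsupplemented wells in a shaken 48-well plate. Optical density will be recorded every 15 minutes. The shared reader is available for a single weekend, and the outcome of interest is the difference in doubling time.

The run will be held at 30°C for at least 40 hours, comparing zero with 4 nM biotin. The customary 37°C could hide the effect, because S. aureus can make enough biotin to keep pace at its optimum yet grow roughly half again as fast with a supply when cooler.

Each well's doubling time will be ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time. Conclusions will apply only to this temperature and medium. Since laboratories' findings differ, a follow-up at 30°C, 37°C and 45°C should check the pattern in this isolate.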